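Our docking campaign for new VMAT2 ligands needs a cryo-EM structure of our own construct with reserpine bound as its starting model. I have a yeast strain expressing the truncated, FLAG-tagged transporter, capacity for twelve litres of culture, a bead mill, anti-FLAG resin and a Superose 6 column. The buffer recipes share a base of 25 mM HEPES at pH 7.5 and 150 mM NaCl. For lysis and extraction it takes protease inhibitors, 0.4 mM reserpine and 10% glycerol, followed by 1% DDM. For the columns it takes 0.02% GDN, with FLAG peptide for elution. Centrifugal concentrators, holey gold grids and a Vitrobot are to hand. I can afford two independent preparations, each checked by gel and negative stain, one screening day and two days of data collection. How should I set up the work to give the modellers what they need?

The modellers need a well-occupied pocket with clear side chains, so a good map of empty transporter would be a failure. Twelve litres should plausibly supply a few grids, and gel and negative stain will catch degradation or aggregation. DDM followed by GDN is a reasonable route. Aligning such a small protein inside a micelle may be hard, but adding a fusion would alter the construct we want to see.

Reserpine is plentiful at lysis. At 0.4 mM it far exceeds the transporter and probably its own aqueous solubility, so adding more would achieve little. After that, the supply falls to zero, while every wash brings fresh micelles that can carry off a hydrophobic ligand. Reserpine can remain bound for a very long time, so the complex might survive, but I cannot assume that in detergent, and neither quality check would reveal its loss.

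The right conformation may be scarcer than the drug. Reserpine binds the cytoplasm-facing state, and a proton gradient strongly speeds its binding. My recipe introduces it just as milling and detergent destroy that gradient. Living yeast should offer a better opportunity wherever the transporter sits in acidified compartments, although I am unsure of its localisation and how much drug will enter.

I will add about 20 µM reserpine to the live cells for the last hour before harvest, and keep 10 µM in the FLAG wash, elution and Superose 6 buffers. Otherwise the recipes stand. I will run two six-litre preparations in sequence, check each, and freeze the concentrated peak fractions fresh. The screening day will pick thin ice and classes showing transmembrane helices, and both collection days will go to the best grids. The modellers will get coordinates, half-maps and local resolution around the pocket, with the model labelled reserpine-bound only if continuous ligand density appears in both half-maps.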